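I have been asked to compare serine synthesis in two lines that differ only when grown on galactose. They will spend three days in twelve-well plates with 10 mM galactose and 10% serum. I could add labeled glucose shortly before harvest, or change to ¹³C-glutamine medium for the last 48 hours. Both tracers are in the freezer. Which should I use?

Glutamine appeals to me because it keeps the diet the same. But that is choosing a probe for its familiarity, without asking whether it gets to the reaction. If little label reaches the starting material, I end up comparing two traces of product. Meanwhile, a state that takes days to develop need not vanish during minutes of probing.

My starting material is 3-phosphoglycerate, which glutamine labels poorly even in two days. The medium change would also disturb the cells, and fresh serum would bring unlabeled glutamine. I could easily call the lines alike for lack of signal.

So I will use glucose, although they don't grow on it. After piloting for the lowest adequate dose, I will spike a small volume of [U-¹³C₆]glucose into the old medium, without washing, and quench triplicates at 10 and 30 minutes. That should label 3-phosphoglycerate well while leaving the block visible, unless this defect reverses within minutes. Once I have confirmed similar precursor labeling in both lines, I will compare their M+3 fractions of phosphoserine and serine.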